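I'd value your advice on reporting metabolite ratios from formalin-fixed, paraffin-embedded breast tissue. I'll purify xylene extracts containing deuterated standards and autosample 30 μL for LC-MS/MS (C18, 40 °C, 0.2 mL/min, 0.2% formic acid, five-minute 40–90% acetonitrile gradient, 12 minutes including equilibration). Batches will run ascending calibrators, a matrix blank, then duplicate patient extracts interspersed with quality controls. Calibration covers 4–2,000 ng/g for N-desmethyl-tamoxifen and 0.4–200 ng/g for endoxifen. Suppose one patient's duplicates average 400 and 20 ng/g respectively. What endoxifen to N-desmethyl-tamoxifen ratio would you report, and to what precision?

Both concentrations lie well within calibration, at 100 times the lowest standard for N-desmethyl-tamoxifen and 50 times for endoxifen.

These hydrophobic amines can cling to the needle, valve seals and C18 column, so carryover deserves sizing. Raising endoxifen by 10% would take about 2 ng/g, or 1% of the top calibrator, while N-desmethyl-tamoxifen would need 2% of its own. At a rough carryover of 0.1%, the additions would be only 0.2 and 2 ng/g, barely moving the ratio. Formic acid and 90% acetonitrile help clear the column, and the matrix blank directly after the highest calibrator would reveal any important residue.

Xylene brings wax along with the analytes, purification surfaces and vials can adsorb them, and residual matrix can suppress ionisation. The deuterated standards share these effects, so little bias should survive correction, and the quality controls check this. A column temperature of 40 °C and brief contact with dilute acid should cause negligible degradation.

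Formalin can react with secondary amines, and processing alcohols, clearing solvent and hot wax can remove drug before standards are added. Both analytes carry the same amine, so losses should partly cancel, although endoxifen's phenol may make them unequal. This limits extrapolation to fresh tissue without changing the ratio measured in the block.

With an acceptable blank and quality controls, the result is 20/400, reported as a mass ratio of 0.050, or 1:20, in fixed, embedded tissue. Two significant figures are sufficient. Roughly 5–10% imprecision in each concentration implies about ±0.004–0.007, to be refined from the assay's validation data.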